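When you screen a refolded domain by ¹H-¹⁵N HSQC, peaks clustered in the random-coil region naturally suggest that it is unfolded and needs new refolding conditions or a new construct. That spectrum can mislead. TGM-D1, a disulfide-bonded CCP-like domain from Heligmosomoides polygyrus, gives just such a spectrum after expression in E. coli and refolding from urea. Yet at 20 μM in 10 mM CHAPS, the same protein shows many dispersed peaks and roughly the expected peak count, with a few intense random-coil peaks remaining.

A likely but unproven explanation is that the domain is already folded and aggregates, although CHAPS may instead stabilize a marginal fold. Large particles tumble slowly, which broadens the peaks of rigid residues and leaves flexible segments visible.

Whichever explanation is right, dilute the protein to about 20 μM, step CHAPS up to 10 mM, and record the HSQC again. Make both changes, as their separate contributions aren't established. Start there with similar poorly dispersed domains too, but don't assume that they will all recover or that the procedure tells aggregation from disorder. If the peaks stay clustered, the usual work on disulfides, refolding and construct boundaries is still appropriate.

Don't rule out binding from a negative result in detergent. Labeled TGM-D1 in 10 mM CHAPS shows no significant perturbations with the TβRI ectodomain, but unlabeled TGM-D1 without CHAPS weakens or erases most backbone peaks of labeled TβRI. To test an interaction, add 1.2 equivalents of the unlabeled domain to its ¹⁵N-labeled partner without detergent, and watch intensities as well as shifts. Include a nonbinding control such as TGM-D3, which leaves TβRI unperturbed.

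CHAPS may impede binding, and the lost peaks may reflect TβRI binding to a TGM-D1 aggregate, but neither explanation is established, and nonspecific sticking could also erase peaks. Omitting CHAPS isn't enough in every assay, since isothermal titration calorimetry and surface plasmon resonance detect no binding by isolated TGM-D1 even without it. Comparing constructs with and without the domain does reveal its contribution. The joined D1-D2 construct binds TβRI more than ten times as tightly as D2 alone, though that does not by itself show direct contact.

Before relying on the preparation for detergent-free work, split a 20 μM sample, add 10 mM CHAPS to one half, and record both spectra with the same long acquisition. Don't assume that a fold seen only in CHAPS persists without it. Above all, record the dilute spectrum in CHAPS before deciding that a domain is disordered or needs to be remade.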